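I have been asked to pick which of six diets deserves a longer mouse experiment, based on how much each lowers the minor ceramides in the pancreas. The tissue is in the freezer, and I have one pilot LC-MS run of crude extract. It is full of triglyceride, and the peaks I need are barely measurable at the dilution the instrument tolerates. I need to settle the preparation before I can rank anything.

I cannot rank decreases if my cleanup pushes these peaks below detection. Partitioning against hexane will remove fat, but the familiar 95% methanol would cost over half my ceramide signal relative to anhydrous methanol, short chains included. At 2% water, I should lose only about a quarter and still shed most triglyceride. I will therefore partition once, using 2 mL of hexane and 1 mL of methanol with exactly 2% water, and keep the lower layer. Those losses are approximate, so I will check both layers of a pooled sample first.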